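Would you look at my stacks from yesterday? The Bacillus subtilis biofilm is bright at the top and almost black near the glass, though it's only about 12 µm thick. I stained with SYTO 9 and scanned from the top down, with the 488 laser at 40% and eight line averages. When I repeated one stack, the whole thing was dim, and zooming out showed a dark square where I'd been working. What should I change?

You're bleaching the SYTO 9. The dark square and dim repeat give it away, and bleaching probably explains most of the gradient too: every slice exposes the full depth, so the bottom has faded before you reach it. A 12 µm biofilm shouldn't block much light.

On a fresh field, start at 1 to 2% laser with no more than two line averages and a dwell time around 1 µs. Try 512 by 512 pixels and 0.5 to 1 µm steps. If the signal is weak, raise the gain or open the pinhole to about 1.5 Airy units before adding power. Set up on a neighbouring area, since live preview bleaches too. Two consecutive stacks should agree in brightness within about 10%.

Then scan another fresh field from the glass upwards. If the base is now bright, bleaching was the whole problem. If it stays dark, the stain may not be getting through the matrix, so try about 5 µM for 30 minutes in the dark. If the signal instead falls with distance from the objective, suspect refractive index mismatch and use a water immersion lens.

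Don't use yesterday's stacks for thickness or biovolume, as they will underestimate the base.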